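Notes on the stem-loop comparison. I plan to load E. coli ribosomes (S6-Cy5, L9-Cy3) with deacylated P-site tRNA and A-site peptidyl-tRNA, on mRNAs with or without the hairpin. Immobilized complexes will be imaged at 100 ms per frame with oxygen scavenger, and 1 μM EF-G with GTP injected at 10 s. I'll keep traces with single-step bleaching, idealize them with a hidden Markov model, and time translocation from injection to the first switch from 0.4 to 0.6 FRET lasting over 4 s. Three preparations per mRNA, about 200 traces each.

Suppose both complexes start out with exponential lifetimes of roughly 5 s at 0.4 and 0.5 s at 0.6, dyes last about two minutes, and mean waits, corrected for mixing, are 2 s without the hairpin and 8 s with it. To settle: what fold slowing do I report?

The main thing to weigh is whether a spontaneous visit to 0.6 could pass for translocation. If such visits often lasted over 4 s, they would cut the measured waits short, especially with the hairpin, and shrink the ratio. With an exponential lifetime of 0.5 s, though, the fraction lasting that long is exp(−8), or about 1 in 3,000. A ribosome makes roughly one excursion every 5.5 s, so an 8 s wait offers only one or two chances. That means roughly 0.05% of hairpin traces would be miscalled, or less than one in your 600. The excursions would need to last several times longer to matter, and both complexes start with the same short lifetime.

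Photobleaching could also compress the ratio, because slow ribosomes are more likely to go dark before they switch. Treating a two-minute dye lifetime as a competing exponential loss, your 8 s becomes roughly 8.6 s, while 2 s barely moves. The ratio would be about 4.2, a shift probably within the spread between preparations. Needing another 4 s of signal to confirm each switch loses a similar small fraction from both groups, and adds no delay provided you time the start of the dwell.

Report about a fourfold slowing of translocation by the hairpin, from mean waits of 2 s to 8 s, corresponding to apparent rates of 0.5 and 0.125 per second at 1 μM EF-G. Give the uncertainty from your three preparations. The 4 s cutoff is sound as it stands.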